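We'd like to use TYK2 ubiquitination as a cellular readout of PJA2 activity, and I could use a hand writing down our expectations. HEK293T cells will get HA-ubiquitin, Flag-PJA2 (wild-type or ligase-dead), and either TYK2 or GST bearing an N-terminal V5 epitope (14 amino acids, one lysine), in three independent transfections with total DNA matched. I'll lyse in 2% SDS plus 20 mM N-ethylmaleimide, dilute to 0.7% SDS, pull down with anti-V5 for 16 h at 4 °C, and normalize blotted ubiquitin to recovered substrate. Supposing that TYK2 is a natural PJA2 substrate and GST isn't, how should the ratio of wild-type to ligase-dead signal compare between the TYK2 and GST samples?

Lysis in 2% SDS separates noncovalent partners, and N-ethylmaleimide blocks most deubiquitinases, so the HA signal in each pull-down should mainly represent ubiquitin attached to the V5 protein itself. Normalizing to recovered substrate accounts for differences in expression and capture. Both proteins will receive some ubiquitin from endogenous ligases, which sets the background seen with ligase-dead PJA2.

Could the lysine in V5 create an artificial substrate? PJA2 would have to recruit the tagged protein for that lysine to be used, and the tag adds just one to the dozens already in TYK2. GST carries the identical tag, so any modification driven by V5 alone would appear there too. A 14-residue terminal extension is also unlikely to reshape a kinase of nearly 1,200 residues, and you are supposing that PJA2 already recognizes native TYK2. The tag does not change the prediction.

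Active PJA2 should therefore add ubiquitin to TYK2, giving a stronger HA signal or smear from roughly 135 kDa upward than the ligase-dead version does. GST may have its own basal ladder, but that should look much the same with either form of PJA2. Calculate the ratios within each transfection and compare them across the three repeats.

The wild-type to ligase-dead ratio should be above 1 for TYK2 and close to 1 for GST, with the size of the TYK2 increase depending on how much background the endogenous ligases contribute.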